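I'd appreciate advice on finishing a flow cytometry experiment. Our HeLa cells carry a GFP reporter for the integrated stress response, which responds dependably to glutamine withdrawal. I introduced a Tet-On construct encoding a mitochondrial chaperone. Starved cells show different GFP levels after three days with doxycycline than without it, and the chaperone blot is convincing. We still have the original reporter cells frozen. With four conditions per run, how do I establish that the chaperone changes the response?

Thaw the original reporter cells and starve them with and without doxycycline. Doxycycline can inhibit mitochondrial translation and alter stress signaling by itself, so your present comparison combines a drug effect with any chaperone effect. A convincing blot would appear either way. These controls deserve the space before fed cells do.

1. Titrate doxycycline to the lowest concentration and shortest exposure that consistently yield the chaperone. Three days may be unnecessary.
2. Set up original cells with vehicle (A), original cells with doxycycline (B), chaperone cells with vehicle (C), and chaperone cells with doxycycline (D). An empty-vector Tet-On derivative would be even better for A and B, since it includes the activated transactivator.
3. Withdraw glutamine from all four together. Match cell density, serum batch, dosing and harvest time, and keep cytometer settings and live-cell gates fixed.
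4. Repeat on independent days. For each culture, take log2 of the background-corrected median GFP intensity. Individual cells are not replicates.
5. From the group means, calculate B − A for the drug's effect and (D − C) − (B − A) for the chaperone's effect.
6. Test the cell line × doxycycline interaction in a two-way ANOVA, with day added as a block, and report its confidence interval.
7. Compare A with C to look for leaky expression or differences introduced during integration and selection.

If both lines shift by a similar amount, doxycycline explains the result without help from the chaperone. An additional shift in the chaperone line supports your hypothesis. The drug's effect varies with cells and dose, so I cannot predict its size here, but B − A will tell you.

If doxycycline overwhelms the readout, or lengthy induction is unavoidable, compare independent constitutive lines with the original cells. Finally, these four conditions describe starved cells only. Include fed cultures with and without doxycycline before claiming fold induction or any effect at rest.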